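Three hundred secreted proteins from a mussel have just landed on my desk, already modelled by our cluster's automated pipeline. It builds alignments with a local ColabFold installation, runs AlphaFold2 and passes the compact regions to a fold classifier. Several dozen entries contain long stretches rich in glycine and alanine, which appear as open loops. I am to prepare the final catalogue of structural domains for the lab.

Normally I would discard low-confidence loops automatically, but that could remove repeats that MMseqs2 simply failed to align. Running it locally in batches leaves that risk intact. I will first have the pipeline count non-gap sequences per residue. Entries with nearly uncovered repeats will go through Jackhmmer unmasked, which sometimes finds hundreds of times more sequences, and then through AlphaFold2 again. Where depth rises and one topology recurs across runs, I will catalogue an unproven, alignment-dependent candidate. Nobody can promise how often this will help, so I will keep both results for comparison.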